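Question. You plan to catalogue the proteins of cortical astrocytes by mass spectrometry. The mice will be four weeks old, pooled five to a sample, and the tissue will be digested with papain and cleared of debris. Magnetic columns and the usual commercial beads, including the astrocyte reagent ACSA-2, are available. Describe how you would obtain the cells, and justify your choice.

Model answer. Selecting with ACSA-2 would let one label decide what enters a pooled measurement. A label's reputation rests on the material in which it was tested, and elsewhere it may have other targets. The dye QUMA-1, for instance, reports folded RNA in human cells, yet much of its signal in fixed malaria parasites comes from DNA.

Here, any other cell that binds the beads would have its proteins catalogued as astrocytic, and the spectra could not reveal their source.

In forebrain of this age, ACSA-2 selection alone can give only about 60% astrocytes. Roughly a third of the cells are O4-positive members of the oligodendrocyte lineage, probably because some carry the same antigen. I would therefore remove these first. After blocking Fc receptors, I would incubate with anti-O4 beads for 15 minutes at 2–8°C, wash, run a column, and keep the flow-through and washes. Only then would I add ACSA-2 beads and select on a fresh column. This should give about 85% astrocytes and 6% O4-positive cells. Since those figures rest on little evidence, I would stain an aliquot of each sample for ACSA-2, O4 and viability before lysis.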